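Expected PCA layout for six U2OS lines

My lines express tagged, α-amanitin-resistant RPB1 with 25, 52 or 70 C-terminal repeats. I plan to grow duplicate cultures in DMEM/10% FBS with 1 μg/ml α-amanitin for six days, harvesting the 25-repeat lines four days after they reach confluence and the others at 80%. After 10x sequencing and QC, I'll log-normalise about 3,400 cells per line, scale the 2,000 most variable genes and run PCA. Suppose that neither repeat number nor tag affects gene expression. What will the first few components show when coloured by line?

Let's start with what PCA needs if we are to read it as a comparison of lines. It finds the largest coordinated variation, whatever the cause, so we rely on the cultures being in comparable states. With six growing cultures and no construct effect, we would expect intermingled colours. Here, though, the 25-repeat cells have spent four days confluent, while the others are still growing at 80%.

Could cell cycle dominate? It often shapes the leading components in cultured lines, but if phase proportions match, it just spreads every colour around the same loop. It separates colours when those proportions differ, and our harvest makes that likely. U2OS cells have weak contact inhibition, so we shouldn't assume a clean arrest, but four days of crowding should slow them and reduce the S and G2/M fractions.

Crowding also changes cells within each phase. They experience more contact, less oxygen and nutrient, and more acidic medium, which shifts growth, glycolytic, stress and matrix genes. To stay out of the first few components, these changes would have to be small beside ordinary cell-to-cell variation. That is unlikely when they involve many genes together in about a third of our cells. Log-normalisation only adjusts for depth, and variable-gene selection will favour these very genes.

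So we should expect the 25-repeat lines to shift together away from the rest, probably on PC1 or PC2, with lower proliferation genes such as MKI67 and TOP2A and some overlap from cells still cycling. The 52- and 70-repeat lines should largely intermingle, with no separation by tag. The duplicates will agree, making this look convincingly like an effect of the short repeat domain. Regressing out cell cycle won't remove the other crowding effects, and correcting for harvest state would also remove any real 25-repeat effect. We should adjust seeding or passage so that all six lines are harvested at the same subconfluent density and time since feeding.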